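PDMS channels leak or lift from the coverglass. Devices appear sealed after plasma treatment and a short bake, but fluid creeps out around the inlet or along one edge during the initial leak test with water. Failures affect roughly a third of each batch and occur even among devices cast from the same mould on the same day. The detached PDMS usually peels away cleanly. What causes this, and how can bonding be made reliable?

Clean peeling means the covalent bond never formed, most likely through contamination or marginal plasma treatment. Work through these in order:

1. Clean the glass with detergent, water and isopropanol, then dry thoroughly. Punch inlets first and lift debris with tape.
2. Treat fewer devices at once, starting around 30 to 60 seconds in air plasma, since overexposure weakens bonding. Water should spread flat on a treated offcut.
3. Join within a minute, press lightly and bake at 80 °C for 30 to 60 minutes.
4. Trim raised edges and support the tubing so neither prises the seal open.

Peel test flat offcuts from several chamber positions, where good bonds will tear. Failures tied to position implicate plasma, scattered failures suggest dirt, and no failures point to device edges or tubing.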